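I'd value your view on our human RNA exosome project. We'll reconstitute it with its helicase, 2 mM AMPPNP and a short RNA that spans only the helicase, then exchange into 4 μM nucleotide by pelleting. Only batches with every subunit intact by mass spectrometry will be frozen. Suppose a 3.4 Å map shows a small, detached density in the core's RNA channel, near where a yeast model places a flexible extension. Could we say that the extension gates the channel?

A stray proteolytic fragment is the obvious objection, but your mass spectrometry requirement makes that unlikely.

Consider instead the history of that part of the channel. It will be deprived of its substrate just when a substrate-like additive is at its most concentrated. Pockets in that state may pick up the additive and keep some of it through later handling, so a map can reflect a buffer that the sample has long since left.

With the RNA confined to the helicase, the core's RNA-binding residues are available to AMPPNP. A nucleotide caught there would look like a plug, and you would be proposing a gate that depends on your recipe. I am extrapolating from a tentative ribosome assignment, and can't say that exosomes do this. Still, position alone would not support your conclusion, particularly as flexible extensions often diverge between species.

Give AMPPNP the first trial, as a possible preparation artifact, even though you will nominally have diluted it 500-fold. Use an ordered nucleotide in your map as a ruler. If the sizes agree, see whether a flat base stacks and the phosphates approach basic residues or magnesium. Refine against one half-map, check against the other, and repeat with the remaining additives and ions. For a direct test, prepare the complex without AMPPNP and compare at matched resolution: provided that the complex is otherwise unchanged, retained nucleotide should vanish. If the nucleotide model survives, write that the density is consistent with AMPPNP and probably comes from reconstitution at 2 mM, and leave gating out of the paper.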